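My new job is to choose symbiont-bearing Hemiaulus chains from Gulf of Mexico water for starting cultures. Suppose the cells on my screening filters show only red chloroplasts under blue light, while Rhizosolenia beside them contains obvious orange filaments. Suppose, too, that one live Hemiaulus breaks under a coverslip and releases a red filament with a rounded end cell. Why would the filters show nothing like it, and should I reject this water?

That rounded end cell could be a heterocyst. In North Pacific Hemiaulus blooms, informal observations show that symbionts can fluoresce red and escape detection on filters, although nearly every host is occupied. Nobody knows why they look red. Filter interference or masking by chloroplasts might hide them, but both are guesses.

One cell doesn't establish the same for my population, and the orange Rhizosolenia symbionts settle nothing. I'll sacrifice live cells from several chains, crushing them gently on glass and searching the dispersed contents for trichomes with heterocysts, regardless of colour. If I find them, I'll keep the water.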